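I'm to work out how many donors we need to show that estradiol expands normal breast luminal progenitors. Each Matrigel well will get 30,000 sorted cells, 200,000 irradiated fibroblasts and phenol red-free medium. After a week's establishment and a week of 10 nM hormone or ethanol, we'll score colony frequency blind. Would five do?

That depends on the gap above control, and my control is itself a coculture. A baseline that pushes the same way as the treatment narrows the gap. In worms, supposedly inert mirror-image glucose can reproduce a glucose response, making the real sugar look ineffective. Fibroblasts likewise can raise progenitor frequency, probably masking estradiol, so that a doubling becomes a gain of roughly a tenth. Five donors might then give a false negative.

I'll estimate effect and variance from a pilot with 50,000 progenitors per well and no feeders. Since labs disagree, I'll verify that ethanol wells hold their starting frequency. For responsiveness, I'll read PGR, GREB1, H19 and ESR1 together at 24 hours, possibly also on treatment day seven. Although PGR normally responds, flat PGR and TFF1 alone won't disqualify a culture.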